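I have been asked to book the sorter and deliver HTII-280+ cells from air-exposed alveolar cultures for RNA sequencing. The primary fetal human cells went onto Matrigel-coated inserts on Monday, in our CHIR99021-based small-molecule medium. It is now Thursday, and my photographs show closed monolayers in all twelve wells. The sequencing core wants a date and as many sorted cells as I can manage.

These sheets are only three days old, so most of the cells I want have yet to appear. Type II cells accumulate after confluence, and do so better submerged. Lifting today would shrink my harvest. I will keep both chambers filled until day 14, remove the apical medium, and allow 7–14 days for junctions and surfactant production to mature. That puts the sort on days 21–28. The timing rests on limited evidence, so I will count HTII-280+ cells on spare inserts at days 7 and 14 before confirming the booking.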